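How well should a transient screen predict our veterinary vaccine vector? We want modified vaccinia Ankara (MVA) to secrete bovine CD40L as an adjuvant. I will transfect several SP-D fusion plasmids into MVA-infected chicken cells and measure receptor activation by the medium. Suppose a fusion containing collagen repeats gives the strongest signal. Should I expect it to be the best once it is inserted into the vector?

Most people would build only the top scorer, but that could leave you with the weaker vector. With Copenhagen vaccinia in HeLa cells, SP-D–CD40L fusions carrying the 12-repeat collagen segment win such screens, then lose clearly to a collagen-free linker design as viruses because they yield less protein. For MVA and bovine CD40L, that reversal is a risk to check. Make two recombinants, your winner and a runner-up with a linker replacing the collagen. Infect matched cultures equally, compare supernatant activity, immunoblot the secreted protein, and keep the vector whose medium is more active.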